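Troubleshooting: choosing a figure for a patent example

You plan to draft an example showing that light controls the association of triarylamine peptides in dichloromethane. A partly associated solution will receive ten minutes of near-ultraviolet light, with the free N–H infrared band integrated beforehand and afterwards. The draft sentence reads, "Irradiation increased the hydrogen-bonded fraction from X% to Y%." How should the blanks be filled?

Lost free N–H absorbance sets only an upper limit on hydrogen bonding when the light also oxidises the solute. This happens with alkyl triarylamine trisamides in chloroform, and peptides carrying the same core in dichloromethane are plausible candidates too.

Check the sample first. Prepare one batch, expose half and keep half dark. Without delay, collect FTIR and UV-Vis-NIR spectra of the pair at equal age and temperature. Look for additional free N–H loss accompanied by new absorption around 1566 cm⁻¹ and 820 nm. Those are the trisamide positions, so search either side, and use the dark spectrum to distinguish the peptide's own amide II band. Do not cite a broad band near 3200 cm⁻¹ as proof of stacking. In the trisamides it belongs to photo-oxidation products, while ordinary stacks appear near 3290 and 1655 cm⁻¹. Following the new bands against EPR counts can strengthen the assignment.

Next, obtain X and Y as percentages from α = 1 − A/A₀. A is the integrated free N–H absorbance, and A₀ is that of the fully dissociated neutral peptide at the same concentration and path length.

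Do not reduce Y by the radical percentage or dismiss a small EPR signal. A few percent of detected radicals accompanies an apparent bonding gain of around 20 points in the trisamides. My own suspicion is that each radical cation changes the spectra of several neutral partners by mixed-valence association. In any event, the count does not measure how much of the loss oxidation caused.

Finally, choose the wording. Keep the draft sentence if oxidation bands are absent and the stack bands grow in step with the loss. If oxidation bands appear, write, "The hydrogen-bonded fraction was X% before irradiation and did not exceed Y% afterwards." In that case, include light-induced assembly in the example only once a structural measurement, such as small-angle scattering, supports it.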